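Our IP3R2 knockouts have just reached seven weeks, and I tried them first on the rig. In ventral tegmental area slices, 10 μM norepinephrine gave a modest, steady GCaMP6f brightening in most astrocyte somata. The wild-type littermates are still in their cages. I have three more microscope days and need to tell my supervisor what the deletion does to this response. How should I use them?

Image the wild types under identical conditions. Nearly all their somata may respond, but labs disagree for unexplained reasons, so your knockouts are uninterpretable until you check. If nothing happens, try hippocampal astrocytes as a positive control.

Steady brightening is compatible with a true knockout here. Calculate (F − F0)/F0 from a fixed pre-drug baseline, then compare maximum, area and shape over the first response minute. Tentatively, expect wild-type oscillations about three times as high as your plateaus, a difference that counting active cells would mostly miss.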